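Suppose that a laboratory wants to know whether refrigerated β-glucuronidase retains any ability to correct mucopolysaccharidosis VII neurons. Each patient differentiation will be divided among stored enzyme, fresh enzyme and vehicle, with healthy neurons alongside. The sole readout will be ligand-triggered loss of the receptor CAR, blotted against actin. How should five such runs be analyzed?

Variation between differentiations is a natural concern, but each supplies all three treatments, so comparisons can be paired. More interesting is the reliance on one receptor. Where a disease disturbs only some cargoes, following a spared one conceals a treatment's effect. EGFR can do this in these neurons, being degraded normally while CAR persists, probably because their uptake differs.

For that mistake to arise, however, the chosen cargo must be a spared one. CAR is the one that stalls and responds to enzyme. Other receptors may well behave differently, but rescue of even one establishes that the stored enzyme retains some corrective ability.

The ordinary analysis therefore stands. Calculate percent remaining as 100 times the final CAR/actin ratio divided by its baseline ratio. Treat each differentiation as one replicate, and report the paired difference between stored enzyme and vehicle with its confidence interval, using fresh enzyme as the positive control.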